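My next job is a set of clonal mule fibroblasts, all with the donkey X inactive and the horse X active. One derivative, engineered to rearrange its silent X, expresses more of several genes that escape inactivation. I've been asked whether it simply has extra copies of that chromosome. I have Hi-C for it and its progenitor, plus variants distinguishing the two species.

These reads arise from ligated contacts, so folding may affect their number. Contacts within the silent X can exaggerate its abundance, especially after rearrangement, which makes the progenitor an unreliable correction.

I'll therefore count only interchromosomal pairs, excluding those connecting both Xs, and call each end's species from its own sequence. My estimate is donkey/horse on the X divided by donkey/horse summed across balanced autosomal sequence. Near 1 means equal copies, while near 2 suggests a second silent X. I know of no validation in mules, so I'll request genomic DNA confirmation.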